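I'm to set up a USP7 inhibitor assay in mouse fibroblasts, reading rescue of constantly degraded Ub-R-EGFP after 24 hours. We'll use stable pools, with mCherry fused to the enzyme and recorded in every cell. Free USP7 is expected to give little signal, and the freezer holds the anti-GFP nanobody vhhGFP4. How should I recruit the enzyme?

Uneven expression is the obvious worry, but mCherry lets me compare cells at equal levels. What bothers me more is parking one protein on another whose fate I'm measuring. Added material has consequences of its own, and these pass for specific activity if the control simply leaves it out. Beetle larvae missing a digestive enzyme survive better even on a boiled replacement, probably because it feeds them.

My drug-bound USP7 would likewise still be there, possibly sheltering the reporter. Fluorescence would persist, and I'd write off compounds that work.

In 293T cells, dead USP7 on ordinary vhhGFP4 rescues almost as well as active enzyme, and nanobody alone understates that background. I should suspect as much in fibroblasts. I'll start with the weaker R35Q nanobody, which in 293T cells cuts nanobody-only stabilization roughly fiftyfold while only halving active rescue. I'll build it with active USP7, dead USP7 and no enzyme. Before making pools, I want a wide gap between active and dead at matched mCherry, and a clear drop with the established inhibitor FT671.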